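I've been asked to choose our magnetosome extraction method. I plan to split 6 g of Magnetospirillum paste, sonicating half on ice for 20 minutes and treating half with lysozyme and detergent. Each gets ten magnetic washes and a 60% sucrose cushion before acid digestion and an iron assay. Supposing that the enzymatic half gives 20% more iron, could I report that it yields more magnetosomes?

I would be converting everything retained into an amount of one thing. Whenever something else is retained and registers too, that conversion runs high, and a reagent blank won't reveal it. I remember this from glycolysis assays: cells given no sugar still appear to acidify their medium, for uncertain reasons, so crediting all the acid to glycolysis can exaggerate it.

What else would my magnet collect? An unbroken cell still has its crystals, so it is magnetic, and such cells can get through both the washes and the cushion. Only about 25–45% of their iron may be magnetite. Broken cells lose the remainder in the washes, but whole ones deliver it to my assay. I could end up choosing a method because it opens fewer cells.

At 90% lysis, which is plausible for lysozyme, total iron could overstate free magnetosomes by 25–45%, assuming equal recovery of cells and particles. That is a calculation, not a validated correction, but it means I couldn't credit a 20% lead to yield.

I'll count cells before and after each treatment with a permeant DNA stain, and search many low-magnification electron microscopy fields of each product. Wherever cells remain, I'll disrupt and purify again before measuring iron.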